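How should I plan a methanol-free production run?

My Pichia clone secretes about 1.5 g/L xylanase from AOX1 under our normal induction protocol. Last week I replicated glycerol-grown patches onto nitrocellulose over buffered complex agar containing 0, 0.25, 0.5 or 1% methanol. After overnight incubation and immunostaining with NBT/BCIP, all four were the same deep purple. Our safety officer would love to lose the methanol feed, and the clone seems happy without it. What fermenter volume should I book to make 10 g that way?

You cannot size the run from those membranes, because equally dark patches do not establish equal expression. A strong secretor can stain fully on this agar with no added methanol. The likely reason is that AOX1 becomes partly active once cells leave glycerol, while the membrane collects protein all night and the enzyme stain soon reaches its ceiling. A small fraction of normal output could give that purple.

The measurement you need comes from liquid culture. Grow the clone with and without methanol at matched density, harvest at the same time, and run serial dilutions of both supernatants on one Western blot. Compare only bands that fade with dilution, and include purified xylanase standards to estimate titer. Your volume is 10 g divided by the product of titer and purification recovery, with the titer confirmed in a small fermenter run. Keep the methanol feed in the plan until then.

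If you also want interpretable plates, repeat them this way.

1. Replicate your clone, which serves as the strong secretor, alongside an empty-vector strain and a weak xylanase secretor if available. Cover 0–1% methanol, with close spacing from 0.01 to 0.3%.
2. Keep the zero plates in another incubator, away from vapor.
3. Rinse away the cells, whose phosphatases convert the substrate.
4. Give every xylanase membrane the same development time, which may be under a minute. Time any other antigen independently.
5. Treat the empty vector as your negative. Color there suggests residual phosphatase or nonspecific antibody binding.
6. Look for a gradient in the weak clone, roughly between 0.05 and 0.2%, and choose its screening dose accordingly. For your strong clone, pilot shorter incubation or a glucose plate to seek contrast.

This plate behavior is only sparsely documented, and neither the mechanism nor the role of vapor is settled. It predicts nothing about fermenter yield or minimal medium.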